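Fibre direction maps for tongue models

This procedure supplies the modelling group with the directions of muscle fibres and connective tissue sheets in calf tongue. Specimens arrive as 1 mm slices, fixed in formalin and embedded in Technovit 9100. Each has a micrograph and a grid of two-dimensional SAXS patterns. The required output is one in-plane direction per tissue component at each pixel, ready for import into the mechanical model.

In this resin, collagen peaks can disappear despite collagen's toughness, while myofibril peaks persist at about 1.4 times their native q.

1. Pilot one slice, because the evidence for this is sparse.
2. Locate the muscle peaks in summed equatorial profiles, starting near 0.25 and 0.43 nm⁻¹, because native windows miss them.
3. Take fibre direction perpendicular to their azimuthal maxima, because they are equatorial.
4. Use collagen peaks only if meridional sums show q = 2πn/D, with D near 64–67 nm. Otherwise trace the sheets histologically, because empty windows do not establish absent collagen.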